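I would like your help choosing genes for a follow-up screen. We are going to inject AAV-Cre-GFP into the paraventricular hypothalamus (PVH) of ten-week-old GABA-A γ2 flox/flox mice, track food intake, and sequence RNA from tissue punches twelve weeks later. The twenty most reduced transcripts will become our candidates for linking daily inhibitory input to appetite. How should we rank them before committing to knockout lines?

Change the source of the RNA before you rank anything. Twelve weeks after this deletion, the PVH has visibly lost tissue, and apoptosis is already abundant at eight. Neuronal transcripts could top your list simply because the cells that made them are gone. Normalizing library size will not correct that, and sorting cells would give you only survivors.

Use floxed mice that also carry a Cre-activated, constitutive γ2 copy in Rosa26, keeping your adult injection. This replacement flattens daily differences in inhibitory currents and feeding, and shows no cleaved caspase-3 at 14–15 weeks.

Reserve brains for cleaved caspase-3 staining and NeuN counts, both when you measure feeding and at the RNA harvest, and compare them with injected controls. You need the counts because a stain at harvest can overlook earlier death. Also measure γ2 protein at zeitgeber times 0, 6, 12 and 18, since too much or too little could alter expression independently of rhythm.

Once survival is normal and γ2 is constant and near native levels, rank replacement-versus-control differences at matched times of day and choose your twenty from those.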